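When does a green ring mean what it seems to? Biologists locating a protein with a green fluorescent tag may see a rim around each chloroplast and place their protein there. Yet chloroplasts, although they glow mainly red, can give off enough green to draw that rim with no tag present.

A substance known for one colour can still contribute at another, and the detector doesn't record who sent the light.

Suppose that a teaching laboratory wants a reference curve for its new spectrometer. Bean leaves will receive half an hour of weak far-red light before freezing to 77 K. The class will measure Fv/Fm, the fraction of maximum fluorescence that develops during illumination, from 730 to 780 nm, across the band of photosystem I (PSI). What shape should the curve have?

A band with one source should give a flat line. But photosystem II (PSII), known for emitting near 690 nm, reaches into this band as the chloroplast reaches into the tag's. Its Fv/Fm is about 0.8, against PSI's 0.2, so it lifts the curve wherever it contributes. The class could mistake that lift for an instrument fault, or for extra energy passing to PSI.

The exact shape is a particular fact about leaves. PSII's smooth tail persists as PSI's band falls away, so expect a trough, lowest near 750 nm and rising towards 780.

Unlike the microscopist, the class has no untagged control, and must estimate the background by fitting. Measure Fv/Fm every 10 nm, add 690 nm as the PSII reference, and record the maximum fluorescence spectrum, Fm. Fit the trough as a mixture of the two photosystems, with PSII's share at wavelength λ equal to (a + bλ)/Fm. Read PSI at the bottom, and report the share remaining there.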